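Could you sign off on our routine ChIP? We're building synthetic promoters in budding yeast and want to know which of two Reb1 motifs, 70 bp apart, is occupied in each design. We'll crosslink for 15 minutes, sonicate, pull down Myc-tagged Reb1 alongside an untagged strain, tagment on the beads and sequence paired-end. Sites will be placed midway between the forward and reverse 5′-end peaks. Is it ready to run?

Antibody specificity is the usual concern, but your untagged strain will expose anything that comes down without the tag.

I'd look harder at the fact that you infer a position from the ends of molecules, yet cut those molecules again after selecting them. Ends bracket a target only while each piece still contains it. If offcuts stay in the sample, their ends get counted as though they bracketed it too.

Here the target is the crosslink. Sonicated fragments span it, so forward ends lie to its left and reverse ends to its right. Tn5 makes new cuts, and probably holds the pieces together through the washes, so that DNA lacking the crosslink is sequenced. You could end up crediting the wrong motif, or both, and keeping the wrong promoter design.

So change the library step first. With yeast factors, on-bead tagmentation puts both strands' ends on both sides of a site and favours longer inserts, giving worse resolution than ligation. Sonicate consistently toward short fragments, then elute, reverse the crosslinks and purify. End-repair, A-tail, attach adapters with T4 DNA ligase and index by PCR, removing adapter dimers without losing short inserts. Measure how far summits fall from strong, isolated Reb1 motifs elsewhere in the genome, and how well replicates agree. If the resulting tolerance can't separate motifs 70 bp apart, report the pair as unresolved.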